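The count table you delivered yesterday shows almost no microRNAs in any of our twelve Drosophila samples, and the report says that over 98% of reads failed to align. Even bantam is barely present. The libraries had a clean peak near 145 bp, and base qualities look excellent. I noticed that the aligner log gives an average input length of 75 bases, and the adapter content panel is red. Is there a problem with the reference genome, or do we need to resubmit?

This looks like missed adapter trimming on our side, so you shouldn't need to resubmit, and the reference is unlikely to be at fault. I'm sorry we didn't catch it. MicroRNAs are about 22 nt, so 75-base reads reaching the aligner still carry adapter and fail to map. Your 145 bp peak fits a good library.

Please disregard yesterday's table. We'll trim one sample, confirm a peak at 21 to 23 nt and the return of bantam, then rerun all twelve. If alignment stays poor, we'll check the reference. We'll also report the 30 nt 2S rRNA fraction, which can consume much of a fly library.

Could you confirm the library kit, so we remove the right adapter and any random bases or UMIs?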